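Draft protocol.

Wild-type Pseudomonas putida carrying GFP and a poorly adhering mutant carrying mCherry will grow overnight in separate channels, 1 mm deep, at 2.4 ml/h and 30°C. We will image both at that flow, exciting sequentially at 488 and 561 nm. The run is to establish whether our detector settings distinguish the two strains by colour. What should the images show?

Comments. These images will pool attached cells with any lying nearby, and such pooling inflates claims about what belongs where. Cell biologists face this when protein inside stray vesicles is counted as free cytosolic protein. In a biofilm comparison, settled cells likewise make a defective mutant seem more capable, which calls for a flush.

Loose cells may well be present here, but the error requires a claim about attachment, and you are asking only about colour. A loose mutant cell carries the same fluorescent protein as an attached one. Expect green wild-type cells and red mutant cells, with little crossover.

1. Image at the growth flow rate, without flushing.
2. Record both detectors for each strain, using any well-focused cells.
3. Keep the settings if each strain appears clearly in its own detector.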